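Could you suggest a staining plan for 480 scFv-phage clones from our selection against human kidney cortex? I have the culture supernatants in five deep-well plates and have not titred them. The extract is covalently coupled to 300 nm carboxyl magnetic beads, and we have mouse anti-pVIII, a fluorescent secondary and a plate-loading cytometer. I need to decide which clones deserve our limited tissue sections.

Add the anti-pVIII while the free phage are still present. If you wash first, phage stuck nonspecifically get stained, and a prolific clone can pass for a binder. Free phage probably absorb surplus antibody, although that explanation is untested.

Begin with phage lacking scFv at 10^8 to 10^10/mL, stained with and without an early wash. The evidence comes from one system, so keep whichever workflow gives you the flattest, least variable background. Include a known binder if available, since competition can dim real signal. If skipping the wash holds up, proceed as follows.

1. Incubate 100 µL of supernatant with 40 µL of beads, carrying about 200 ng of protein, overnight at 4°C.
2. Add anti-pVIII directly at 1 µg/mL and shake for one hour at room temperature.
3. Spin at 8,000 × g for 10 minutes, discard the liquid and wash once in PBS.
4. Stain with secondary at about 4 µg/mL and record the geometric mean of 10,000 events.

Shortlist clones reaching twice the control average, an arbitrary but workable cutoff. Titre and sequence them before staining kidney sections.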